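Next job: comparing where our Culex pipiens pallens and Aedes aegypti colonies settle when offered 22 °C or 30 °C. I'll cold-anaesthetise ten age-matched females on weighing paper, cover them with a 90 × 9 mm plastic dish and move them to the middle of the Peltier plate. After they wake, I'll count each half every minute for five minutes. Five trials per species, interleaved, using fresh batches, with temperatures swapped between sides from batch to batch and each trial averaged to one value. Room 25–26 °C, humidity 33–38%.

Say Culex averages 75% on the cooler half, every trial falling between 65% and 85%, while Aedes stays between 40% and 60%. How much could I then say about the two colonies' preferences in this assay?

The final percentage begins with ten chilled females at the centre of the plate. Any that stayed sluggish would be counted where they were placed, and a central pile could mimic indifference. That matters most for Aedes, the more cold-sensitive species. However, counting starts after waking, and reducing a true 75% preference to 55% would require about four-fifths of the females to make no choice. Inactivity on that scale should be obvious during counting.

Once awake, each female is only a few centimetres from either temperature. She can rest on the floor, wall or lid, but the 9 mm height keeps her close to the plate, and she remains in the count. Light, room cues or the observer could draw her to one side. Because the temperatures are swapped, though, a fixed side attraction would raise the cool-side score in some trials and push it below half in others. Culex scoring at least 65% in both orientations excludes that as the explanation.

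She also experiences more drying on the warm half, particularly at this low room humidity. Avoiding water loss may contribute to choosing the cool side, but that concerns why she settles there and whether she would do so in humid air. The observed choice still holds. Finally, the repeated counts become one value per fresh batch, so the same females are not treated as independent observations.

The results would support saying that, in this assay, the Culex colony prefers the 22 °C half to the 30 °C half, and does so more strongly than the Aedes colony, which shows no clear preference. Complete separation of five trials against five gives an exact two-sided rank-test p of about 0.008. Aedes could still have a weak preference or favour an intermediate temperature, and the conclusion applies to these colonies under these conditions.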